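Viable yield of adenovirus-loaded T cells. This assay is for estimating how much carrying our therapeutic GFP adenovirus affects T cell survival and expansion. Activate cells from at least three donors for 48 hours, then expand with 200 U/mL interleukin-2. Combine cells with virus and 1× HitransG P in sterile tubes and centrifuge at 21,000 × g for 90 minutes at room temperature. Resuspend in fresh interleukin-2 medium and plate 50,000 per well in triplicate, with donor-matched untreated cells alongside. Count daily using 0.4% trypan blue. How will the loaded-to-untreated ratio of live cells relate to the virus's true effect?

The number I keep returning to is 21,000 × g. T cells are normally pelleted at roughly 300 to 500 × g and spinoculated at 800 to 2,000 × g, so this is at least ten times the usual loading force. They will pellet within seconds, then spend nearly 90 minutes compressed at room temperature with enhancer. I would expect appreciable death or delayed division in large activated blasts, and the untreated cells experience none of this.

Is that enough to matter? As a rough illustration, losing 30% after plating and pausing for half a day, with daily doubling, gives a ratio of about 0.5 with a harmless virus. Common adenoviral vectors enter T cells poorly, so handling could easily outweigh viral toxicity. Plating 50,000 live cells after the spin would hide immediate losses, but trypan blue would still pass cells destined to die.

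I also wonder about saturation. Daily doubling gives 400,000 cells by day three, which would crowd a 200 microlitre well. Without feeding and splitting, controls would plateau and the ratio would falsely recover.

I expect the ratio to fall below the virus-only value, overstating viral harm because it measures the whole loading procedure. The size of that gap needs testing. I would add donor-matched cells spun identically with HitransG P and virus buffer, count recovery before plating, and keep cultures uncrowded. Loaded divided by this sham estimates the virus's effect, while sham divided by untreated shows the procedure's cost.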